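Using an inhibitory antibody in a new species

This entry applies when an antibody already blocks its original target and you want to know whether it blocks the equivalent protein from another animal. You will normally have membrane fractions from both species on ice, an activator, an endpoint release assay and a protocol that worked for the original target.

Release is irreversible, so the readout mainly reflects what the antibody bound before activation. A slowly binding ortholog can therefore look resistant after cold pre-incubation.

1. Pre-incubate both species with antibody at assay temperature, initially using 0.1 mg/mL for 30 minutes, to give binding a head start. Skip this if warmth spoils your samples.
2. Keep duplicates on ice, because the benefit is not established for most antibodies.
3. Reserve warmed, activator-free controls with and without antibody to detect heat activation.
4. Activate the rest, and only now judge reactivity, since an ice-only negative settles nothing.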